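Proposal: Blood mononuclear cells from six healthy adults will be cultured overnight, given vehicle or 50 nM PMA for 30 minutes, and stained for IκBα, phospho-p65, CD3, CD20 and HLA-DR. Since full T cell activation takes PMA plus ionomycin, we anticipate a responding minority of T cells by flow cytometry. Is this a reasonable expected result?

Review: The prediction borrows the requirements of a complete response and applies them to one early step. A final output can depend on several branches, each needing only its own input, so such borrowing tends to underestimate what a single stimulus does.

Here the two-reagent rule comes from cytokine production, while you measure NF-κB signaling, which PMA probably reaches through protein kinase C and IκB kinase. You would predict too few responders, and might dismiss a uniform shift as a staining artifact.

Please state that PMA alone, at this dose and time, activates NF-κB in essentially all T and B cells, lowering IκBα and raising phospho-p65. Compare each lineage with its own vehicle, and pilot the shift size, since the histograms may overlap. Monocytes show no robust response, so add a 100 ng/mL ultrapure LPS tube for them.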